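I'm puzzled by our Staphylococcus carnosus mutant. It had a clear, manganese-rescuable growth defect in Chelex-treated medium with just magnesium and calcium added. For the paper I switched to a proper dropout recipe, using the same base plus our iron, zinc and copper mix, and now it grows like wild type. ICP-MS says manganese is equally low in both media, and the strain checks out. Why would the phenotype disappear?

My best bet is the iron you added. Chelex strips iron along with manganese, so your original medium was short of both. The two can cover for each other in some enzymes, and iron also supplies catalase and respiration, so your mutant may only need extra manganese when iron is scarce. As little as 1 µM iron can be enough to hide such a defect. Less likely, zinc or copper is relieving a second deficiency.

To find out, use one batch of base with magnesium and calcium, and add nothing, iron alone, zinc alone, copper alone or the full mix, at your recipe's concentrations. Run mutant and wild type in each, with and without your rescuing dose of manganese, from washed precultures grown in that base. Make the iron fresh, since ferrous stocks oxidize quickly.

If iron alone removes the defect, keep your original medium, or titrate iron from about 0.1 to 10 µM and choose a level where wild type grows well but the mutant still needs manganese. Do the same for zinc or copper if either is responsible. If the defect is missing even without additions, suspect the base batch or manganese carried over in the inoculum, and try fresh base and an extra depletion passage.

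For the paper, show both media, with iron measured too, and confirm by complementation. Since the base lacks several metals, test manganese specificity separately, for example by checking that the defect worsens in a strain lacking its manganese importers, compared with that importer-deficient parent. A manganese requirement that depends on iron supply would be a more informative result than the one you started with.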